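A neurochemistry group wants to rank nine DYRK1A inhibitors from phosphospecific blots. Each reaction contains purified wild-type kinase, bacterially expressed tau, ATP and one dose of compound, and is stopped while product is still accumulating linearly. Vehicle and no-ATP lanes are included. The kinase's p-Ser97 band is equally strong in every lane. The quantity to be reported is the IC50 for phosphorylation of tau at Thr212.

The calculation follows from where the measured phosphate comes from. Within the blot's linear range, the signal is S = B + kvt, where B is background, k is the detection factor, v is the reaction rate and t is time.

Without ATP, S equals B. Subtracting that lane leaves kvt, and dividing by the corrected vehicle lane cancels k and t. Thus v(compound)/v(vehicle) = (compound signal − no-ATP signal)/(vehicle signal − no-ATP signal).

This ratio is meaningful only if the vehicle reaction proceeds. For an event confined to folding, such as DYRK1A's own Ser97 phosphorylation, mature enzyme gives a denominator near zero even after phosphatase treatment. Measuring that event calls for Y319E or Y319D protein expressed at about 6 °C.

Here, however, the measured site is on tau. Mature DYRK1A phosphorylates this substrate repeatedly, so the denominator is sound and the constant p-Ser97 band is expected. The group should keep its wild-type enzyme, normalise p-Thr212 to total tau, apply the ratio, and fit a four-parameter logistic curve for each inhibitor. Ranking the IC50 values at one ATP concentration answers the question.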